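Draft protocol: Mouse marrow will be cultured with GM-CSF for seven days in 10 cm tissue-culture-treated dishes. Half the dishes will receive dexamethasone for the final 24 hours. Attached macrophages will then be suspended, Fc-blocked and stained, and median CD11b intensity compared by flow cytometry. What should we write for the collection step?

Comments: The unwritten step has to break the cells' attachments while sparing another protein on the same surface. Digestion is rarely that selective, and whatever it removes is later scored as missing. When outgrowth from heart tissue is harvested in serum-free culture, the protease probably takes the dish's adhesive coating as well, making productive tissue look exhausted.

Here the bystander is CD11b. These cells adhere so firmly that you will be tempted to digest harder, which would understate intensity and could distort the drug's effect, since groups need not lose equal signal.

Accutase lowers CD11b staining when five minutes at room temperature are followed by ten at 37°C, probably through proteolysis. Ten minutes at room temperature leaves it comparable to an enzyme-free harvest. I suggest this wording:

1. Rinse with calcium- and magnesium-free PBS.
2. Add 4 mL of room-temperature Accutase for ten timed minutes. Do not warm or extend it, however many cells remain.
3. Collect loosened cells into cold medium with 10% serum.
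4. Gently scrape the rest into cold PBS, pool, wash and stain with a viability dye included.
5. For both groups, compare with dishes scraped after 15 minutes in EDTA on ice. If Accutase gives lower intensity beyond replicate variation, shorten it or use EDTA.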